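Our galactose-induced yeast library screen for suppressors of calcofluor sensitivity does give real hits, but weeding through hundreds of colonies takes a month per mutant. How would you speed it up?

I'd replace colony picking with pooled selection and sequencing. Plate transformants at tenfold or greater library coverage on galactose with and without calcofluor, using a dose that just stops the empty-vector strain. Set that dose on galactose for each mutant, since the sugar itself may ease a wall defect and make background colonies look like induced hits. Scrape the plates, extract plasmids, sequence the inserts and rank genes by enrichment.

- Run two or three independent pools, since real suppressors recur while chromosomal mutants carry random plasmids.
- Include glucose plus calcofluor to flag hits that don't need induction.
- Retransform the recovered pool into fresh mutant and reselect to shed hitchhikers.
- Buffer plates to about pH 6, because calcofluor precipitates in acidic medium.

Then retest only the top twenty individually. If sequencing pools is impractical, pin colonies in 96-format onto both sugars with calcofluor, and Sanger sequence just the galactose-dependent ones that outgrow the empty-vector mutant.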